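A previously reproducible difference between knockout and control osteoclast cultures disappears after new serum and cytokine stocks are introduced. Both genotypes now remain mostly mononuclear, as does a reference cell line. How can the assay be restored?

One of the new reagents has almost certainly failed, so these cultures say nothing yet about genotype. Weak RANKL is my first suspect, closely followed by an unsupportive serum lot. M-CSF is unlikely if the precursors grow well, or if the reference line is RAW264.7, which doesn't need it.

Test old and new serum against old and new RANKL on control cells, using 25, 50 and 100 ng/ml RANKL, and stain for TRAP at days four to six. Borrow working reagents if the old ones are gone. Keep seeding density constant, since sparse cultures fuse poorly.

If failure follows RANKL, check the species, construct and reconstitution calculation, as preparations differ considerably in potency. Make up a fresh vial with carrier protein as directed, freeze single-use aliquots at minus 80°C and titrate it. If failure follows serum, check that heat inactivation matched your previous practice, then screen three or four lots and reserve the best. If even the old combination fails, make fresh alpha-MEM, replace the M-CSF, test for mycoplasma and start with fresh cells.

Once controls reliably form TRAP-positive cells with three or more nuclei, repeat the genotype comparison at several RANKL doses, because saturation can conceal a real difference.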